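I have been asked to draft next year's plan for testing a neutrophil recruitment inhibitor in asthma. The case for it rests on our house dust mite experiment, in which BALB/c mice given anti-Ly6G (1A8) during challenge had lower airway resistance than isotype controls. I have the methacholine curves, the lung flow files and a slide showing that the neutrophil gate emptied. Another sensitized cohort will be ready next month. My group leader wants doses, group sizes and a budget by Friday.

I should count the eosinophils in those lungs before committing money to a neutrophil drug. In type 2 inflammation, many eosinophils can express Ly6G and disappear under 1A8. If their loss lowered resistance, we would spend a year targeting the wrong cell. An empty neutrophil gate cannot rule that out.

First, I will stain Ly6G on eosinophils from challenged mice that never received 1A8, with a fluorescence-minus-one control because the signal may be dim. Naive lungs could mislead me.

Second, I will identify both populations without Ly6G. Injected antibody masks the epitope, and requiring eosinophils to be Ly6G-negative excludes the very cells at risk. I will gate eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, find neutrophils among the remaining CD11b-positive cells by intermediate Ly6C and scatter, and check both on cytospins.

Third, I will compare absolute eosinophil, neutrophil and CD4 T cell numbers, calculating percent loss for each as 100 × (1 − treated count / isotype count).

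Fourth, if eosinophils fell, next month's cohort gets an anti-CCR3 arm with its own isotype control. That treatment must spare neutrophils and remove eosinophils at least as thoroughly as 1A8 does.

The inhibitor plan has support if 1A8 lowers resistance with eosinophils intact, or if anti-CCR3 leaves resistance unchanged. If both antibodies lower it, eosinophil loss could explain everything, and I would test 1A8 in mice already lacking eosinophils. If neither works in the repeat, neither population looks necessary at that depth of depletion, and I would turn to CD4 T cells and IL-13.

Counts cannot tell me whether eosinophils were removed directly or lost a recruitment signal from neutrophils. Friday's draft will therefore make the drug budget conditional and say that anti-Ly6G lowered resistance, implicating Ly6G-expressing cells that may include both populations.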